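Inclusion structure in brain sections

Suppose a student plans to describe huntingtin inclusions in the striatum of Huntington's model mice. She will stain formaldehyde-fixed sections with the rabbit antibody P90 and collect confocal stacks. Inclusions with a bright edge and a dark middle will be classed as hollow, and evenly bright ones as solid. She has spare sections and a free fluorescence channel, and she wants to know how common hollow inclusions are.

An antibody image shows where that antibody bound, which can differ from where the protein lies. In fixed HEK293T cells overexpressing mutant huntingtin exon 1, P90 stains inclusions as rings, yet the mouse antibody PHP9 fills those same inclusions. Whether brain sections behave this way is not established. If they do, the student would be calling protein-filled inclusions hollow.

Before classifying anything, she should co-stain one section with P90 and PHP9, using distinguishable anti-rabbit and anti-mouse secondary antibodies. She should keep P90 because PHP9 stains diffuse protein poorly in HEK293T cells and appears to miss some inclusions there. A wild-type section will show the background. She should then image both channels through the center of each inclusion.

If PHP9 fills a P90 ring, the staining depends on the antibody, and that core is neither empty nor closed to all antibodies. If both fill the same inclusions, either will serve for imaging them. If both give rings, or PHP9 is faint, she should draw no conclusion about the core and try another clone or epitope retrieval next.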